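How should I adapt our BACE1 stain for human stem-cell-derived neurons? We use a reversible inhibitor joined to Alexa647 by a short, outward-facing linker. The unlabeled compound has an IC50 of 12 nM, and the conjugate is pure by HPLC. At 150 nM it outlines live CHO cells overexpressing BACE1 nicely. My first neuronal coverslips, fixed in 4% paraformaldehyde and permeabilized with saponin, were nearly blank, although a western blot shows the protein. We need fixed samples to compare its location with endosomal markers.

An inhibitor stain depends on the affinity of the whole conjugate, including the dye. Your 12 nM therefore describes a different molecule from the one on your coverslips. Even with an outward-facing linker, swapping dyes can alter potency around a hundredfold, and an Alexa647 probe can label live overexpressing cells while failing on fixed ones. I would investigate the reagent before adjusting the neuronal protocol.

Begin by making the Alexa488 version. Sulfonated rhodamines are the better starting bet for related BACE1 probes, and good binding is worth some extra autofluorescence. The evidence covers very little chemistry and the mechanism is unsettled, so compare the parent and both conjugates yourself in a single enzyme assay. Probe-only wells will expose interference from the labels. Back this up with fluorescence correlation spectroscopy, where bound probe should appear as a slower species after BACE1 is added.

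Now work out what your dose can achieve. Fractional occupancy equals c/(c + Kd) for free concentration c. With 150 nM free, you would fill 98% of sites if Kd were 3 nM, but only 20% if it were 600 nM, and rinsing would lower that further. Substituting IC50 gives just a rough guide.

Then apply each conjugate to fixed and unfixed CHO cells, with saponin in both conditions so that access is comparable. Use 100 to 300 nM at pH 7.4 for 15 minutes at room temperature. Should fixation alone remove the signal, label before fixing, remembering that these probes cannot directly reach endosomal enzyme in intact cells.

Carry the successful procedure over to neurons and adjust the concentration for contrast. Before interpreting overlap with your markers, show that about 2 µM unlabeled inhibitor, added first, eliminates staining, and that knockout neurons or CHO cells expressing an active-site mutant lack the signal.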